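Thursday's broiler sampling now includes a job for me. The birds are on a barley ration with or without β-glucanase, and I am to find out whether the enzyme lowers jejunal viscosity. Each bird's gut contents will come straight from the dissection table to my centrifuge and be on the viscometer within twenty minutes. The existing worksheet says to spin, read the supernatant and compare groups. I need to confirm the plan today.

I should follow the worksheet as written. My one concern with barley β-glucan would be frozen storage, which can mask its thickening and calls for readings before and after heating at 80°C for 10 minutes. These samples go from bird to instrument in twenty minutes, so that concern does not apply. Fresh, unheated liquid is also the best guide to conditions in the gut. I will spin all the tubes alike, hold temperature and shear rate constant, and compare the enzyme group with the untreated group.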